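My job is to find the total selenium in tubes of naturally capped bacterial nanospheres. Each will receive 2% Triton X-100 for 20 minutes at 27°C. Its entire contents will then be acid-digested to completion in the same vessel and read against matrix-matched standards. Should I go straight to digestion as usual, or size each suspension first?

A supposedly mild treatment will touch a stabilizing coat, and a coat can stop working while mostly still in place. Triton can aggregate these particles more than boiling 10% SDS does, despite removing less of their lipid-rich cap. SDS itself sometimes enlarges them and sometimes doesn't, for unknown reasons. With results mixed between laboratories, anyone who needs dispersed particles should check composition and aggregation separately after either detergent.

To mislead me, though, clumping would have to change what I measure or what I sample. It can't change the number of selenium atoms. Nor can settling bias an aliquot, because I won't take one until everything has dissolved. The particles may well aggregate, and the total will be the same.

I'll skip the sizing, digest each tube whole, and read it against the standards.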